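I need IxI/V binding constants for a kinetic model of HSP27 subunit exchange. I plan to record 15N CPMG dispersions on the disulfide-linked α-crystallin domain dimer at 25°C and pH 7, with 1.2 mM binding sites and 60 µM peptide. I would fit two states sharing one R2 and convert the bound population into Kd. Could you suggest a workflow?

Add an HSQC titration to about 95% saturation. For this domain, a good shared-R2 fit gives correct shift differences but a Kd roughly tenfold above the titration value, probably because exchange among bound conformations raises bound R2.

If your two Kd values disagree and groove peaks stay weak near saturation, verify the site and peptide concentrations, P and L. Using the titration Kd, calculate the bound fraction pB = [S − √(S² − 4PL)]/(2P), where S = P + L + Kd. Fix pB and float bound R2. CPMG then supplies no independent affinity, so put the titration Kd into your model.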